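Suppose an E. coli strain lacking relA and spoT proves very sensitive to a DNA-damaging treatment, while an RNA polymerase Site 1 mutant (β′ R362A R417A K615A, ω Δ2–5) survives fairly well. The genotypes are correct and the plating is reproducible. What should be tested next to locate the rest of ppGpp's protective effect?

The site mutant is much milder than loss of the ligand, and nothing here shows that it has lost binding. A correct genotype does not establish that. This particular allele gives substantially less damage sensitivity than another allele of the same site, so the missing protection may well belong to Site 1 itself.

Remake the mutant as β′ K615A I619A D622A Q623A (KIDQ) in a strain with wild-type ω. KIDQ nearly matches the ppGpp null under ultraviolet light, 4-nitroquinoline 1-oxide and phleomycin. A small shortfall at low ultraviolet doses is normal.

Repeat your treatment on the parent, KIDQ, the null and the KIDQ null, lowering the dose if any strain leaves too few colonies to count. Site 1 accounts for most of the protection if KIDQ falls near the null and the two defects do not add. For any allele that stays mild, assay ppGpp binding or ppGpp-induced pausing against wild-type polymerase before assigning meaning to its survival.

Make KIDQ the next experiment, ahead of any screen for additional targets.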